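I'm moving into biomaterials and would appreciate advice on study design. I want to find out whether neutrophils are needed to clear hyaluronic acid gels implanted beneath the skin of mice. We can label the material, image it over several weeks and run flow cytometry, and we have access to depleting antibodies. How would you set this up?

Most people would deplete, check blood and take unchanged degradation as ruling neutrophils out. Yet with one such cryogel and regimen, some remain in the implant, and breakdown requires an oxidase they carry.

For your gel, count neutrophils within and around depleted and control implants, using intracellular Ly6G, on day 1 and around the control half-life. If any persist, measure degradation in gp91phox-deficient hosts and through recovery after irradiation and marrow grafting. Macrophages are affected in both, so slowing won't name the cell. Leave the neutrophil question open in your report, and withhold credit from other cells.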